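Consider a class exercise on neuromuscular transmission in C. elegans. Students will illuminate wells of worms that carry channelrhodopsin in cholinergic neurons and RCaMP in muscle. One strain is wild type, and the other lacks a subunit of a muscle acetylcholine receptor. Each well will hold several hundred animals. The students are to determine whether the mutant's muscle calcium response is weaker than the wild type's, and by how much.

Compare the raw peaks across replicate wells, after subtracting baseline and the blue-light offset. Peak height misleads when it is used to declare transmitter release normal, since severe vesicle-loading or priming mutants can reach a normal peak and merely fade sooner. This exercise, however, concerns a receptor defect, and such defects weaken the calcium response to cholinergic stimulation. Amplitude is exactly the quantity wanted, and no inference about release is being drawn. Report the mutant's mean peak as a percentage of wild type, with the spread between replicates.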